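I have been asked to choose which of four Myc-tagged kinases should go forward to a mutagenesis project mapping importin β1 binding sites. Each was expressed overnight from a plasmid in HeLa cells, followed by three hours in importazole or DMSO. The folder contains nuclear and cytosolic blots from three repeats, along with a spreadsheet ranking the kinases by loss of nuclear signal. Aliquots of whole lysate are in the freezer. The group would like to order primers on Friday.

Before I commit months of cloning to this ranking, I need to know what it measures. Importazole can deplete a plasmid-expressed protein throughout the cell in three hours, so the top kinase might simply be the one whose abundance fell furthest.

I will normalise nuclear bands to lamin and cytosolic bands to GAPDH, checking purity as I go. For each repeat, I will divide the proportion of nuclear signal retained under drug by the proportion of cytosolic signal retained. A kinase keeping half of each would score one and earn no primers. One scoring reliably below one remains a candidate, even if its cytosolic band fades.

I also need a run including a non-nuclear Myc protein on the same promoter. Its cytosolic loss will estimate the general decline. My candidates must lose more nuclear signal than that and sit well above its nuclear background, which should show no similar drop.

Labs disagree about this depletion, and a control may not mirror my kinases, so I will compare treated and untreated lysates for every construct. The primers can wait.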